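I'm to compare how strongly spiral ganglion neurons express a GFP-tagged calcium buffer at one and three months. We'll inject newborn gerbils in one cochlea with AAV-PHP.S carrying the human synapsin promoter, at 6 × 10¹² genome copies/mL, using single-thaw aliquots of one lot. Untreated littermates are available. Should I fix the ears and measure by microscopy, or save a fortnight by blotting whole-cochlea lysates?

The obvious worry is variation between vector batches, but one lot, thawed once, takes care of that.

What bothers me more is that in a lysate, only the promoter tells me whose protein I'm measuring. A label earns its reputation among the cells somebody examined, and a different organ may contain others that it picks out just as well. Immunologists meet this with the Ly6G antibody used to remove neutrophils. In allergic lungs, eosinophils carry Ly6G too and can disappear, probably by direct depletion, so neutrophils get the credit for their work.

My bystanders would be the inner hair cells. Their protein would enter the same band and exaggerate neuronal expression, and any loss of hair cells with age could look like neurons shutting the transgene off.

Microscopy, then. The synapsin promoter doesn't confine this vector to neurons: after neonatal injection in gerbils, most inner hair cells can be labelled, although they lack synapsin. High local dose may be why. Thin sections along the modiolus, the cochlea's central axis, would catch only a few per turn. I'll fix, decalcify and cut 220 µm vibratome sections perpendicular to that axis, keeping one per turn that holds a hair cell row with its neurons. I'll stain for GFP, parvalbumin for neurons and calretinin for hair cells, then use confocal stacks to record positive counts and brightness separately for each cell type at both ages.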